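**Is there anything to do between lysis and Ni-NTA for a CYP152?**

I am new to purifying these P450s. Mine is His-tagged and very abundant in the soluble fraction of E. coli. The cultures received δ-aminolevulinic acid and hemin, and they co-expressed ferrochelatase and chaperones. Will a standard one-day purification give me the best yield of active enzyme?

**Best answer:** Probably not, since roughly half of an overexpressed CYP152 can remain heme-free despite all those additions. Much of it can still be filled after lysis. Measure total protein in your cleared lysate, add 2 mg hemin for every 100 mg, and leave it for 16 hours. Then spin, run Ni-NTA and desalt. Expect about three quarters of the enzyme to hold heme, and around 50% more holoenzyme overall. Support is limited to very few enzymes, and well-loaded ones will gain little, so check occupancy and total activity against an untreated portion.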